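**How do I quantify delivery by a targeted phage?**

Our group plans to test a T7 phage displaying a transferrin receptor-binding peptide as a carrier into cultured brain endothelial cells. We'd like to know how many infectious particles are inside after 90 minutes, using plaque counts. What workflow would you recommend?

**Best answer:** Establish surface removal first, since attached particles can inflate your count. Acid stripping fails for phage PK1A2 on kSK-N-SH cells, where a full soluble-receptor competition protocol works, but neither outcome automatically transfers to your carrier.

Load fluorescent phage at 4 °C, where entry is inhibited, and see whether your acid or protease treatment reduces surface signal to background while sparing cells and internal phage. If signal persists, try soluble transferrin receptor and retest. Use the treatment that passes, titer equal lysed and unlysed samples, and report lysed minus unlysed counts.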